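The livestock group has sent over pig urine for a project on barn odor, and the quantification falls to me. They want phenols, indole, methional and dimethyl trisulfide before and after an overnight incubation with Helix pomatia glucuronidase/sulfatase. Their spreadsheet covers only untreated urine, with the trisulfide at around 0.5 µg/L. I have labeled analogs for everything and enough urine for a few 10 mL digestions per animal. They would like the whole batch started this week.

Before starting the batch, I need to measure how far each target moves in pig urine. Boosting only the phenol standards would be a gamble. In human urine, this enzyme preparation increases methional and dimethyl trisulfide by something like ten to twenty times, with no evident site for conjugation on either, and indole by hundreds of times. Those figures are loosely established even for people, so for pigs they only tell me where to start looking.

For the trisulfide, no change would call for 0.5 ng/mL × 10 mL = 5 ng of label, whereas a sixteenfold rise would call for 80 ng. I'll digest duplicate portions from several animals and try both doses, spiking after incubation. I'll bracket the other targets similarly.

Using only readings between 1:5 and 5:1 against the label, I'll calculate treated over untreated for each compound. Those pig factors will set a dedicated mixture for the digests.

Alongside, I'll run enzyme without urine, urine without enzyme, and a digest containing azide, since barn samples may carry plenty of bacteria. I won't attribute any sulfur increase to glucuronides without identifying a precursor.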